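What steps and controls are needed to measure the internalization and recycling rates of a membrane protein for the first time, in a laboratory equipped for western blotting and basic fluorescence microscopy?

I'd use reversible surface biotinylation, which gives both rates by western blot. First confirm that you can detect your exact protein or construct in a surface pulldown and strip off at least 90 to 95% of its label. A protein with few accessible extracellular lysines can label poorly despite reaching the surface, so if the signal is weak, check its location by imaging with a plasma membrane marker.

For internalization, prepare one 6 cm dish per condition. Label on ice for 30 minutes with fresh 0.5 mg/ml sulfo-NHS-SS-biotin in PBS with calcium and magnesium, then quench with 100 mM glycine. Add 37°C medium for 2, 5, 10, 20 or 30 minutes and chill rapidly. Strip the remaining surface biotin with three cold 15-minute washes in fresh 50 mM MESNA in Tris saline, pH 8.6. Quench with 20 mM iodoacetamide so leftover MESNA cannot cleave the internal label, then lyse, capture on streptavidin beads and blot.

Keep two labeled dishes cold throughout, one unstripped for total surface signal and one stripped for background. Subtract that background, divide by the surface total, and take the early linear slope as your rate. Include a no-biotin dish, GAPDH to detect leaky cells, and transferrin receptor as a positive control.

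For recycling, internalize for 15 to 30 minutes and strip, then rewarm pairs of dishes for 2, 5, 10 or 20 minutes. Strip one of each pair again. The difference within each pair, divided by the starting internal pool, is the fraction returned to the surface, while loss from the dishes not restripped reveals degradation. Favor early points because recycled protein can reenter. Use unsaturated exposures and three independent experiments, and warm dishes on a water bath, since slow warming distorts short time points.

If your protein labels poorly but has an extracellular epitope, antibody feeding is the better choice. Bind antibody on ice, warm, fix, and stain surface and internal pools with different secondaries before and after permeabilization. Fab fragments avoid uptake caused by crosslinking.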